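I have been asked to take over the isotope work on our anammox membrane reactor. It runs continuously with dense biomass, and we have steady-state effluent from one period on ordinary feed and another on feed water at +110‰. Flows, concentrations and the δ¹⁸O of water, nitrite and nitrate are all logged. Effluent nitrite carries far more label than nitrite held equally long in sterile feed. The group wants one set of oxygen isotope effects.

That extra label in the nitrite tells me the cells are speeding up oxygen exchange with water. If my model misses some of it, enrichment could magnify the error and push it into the isotope effects. Fitting both periods together would bury that in a compromise.

I need feeds at +25 and +55‰ too, ideally with three runs per level, in shuffled order so that reactor ageing cannot imitate a label effect. My balances will include flow, reaction and exchange, k(δwater + εeq − δnitrite), holding εeq at the abiotic equilibrium value.

Then I'll fit each run independently and graph everything against water δ¹⁸O. Steady states may constrain too little, so I'll sample nitrite pulses and check whether posteriors move from their priors. I'm tempted to trust the combined nitrate term, E = ⅔εoxidation + ⅓εwater, but its better precision doesn't protect it from bias.

I don't know that this reactor will show drift. Flat plots would let me pool. Otherwise I'll try several fixed, common values of k and report whatever trend persists as model uncertainty.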